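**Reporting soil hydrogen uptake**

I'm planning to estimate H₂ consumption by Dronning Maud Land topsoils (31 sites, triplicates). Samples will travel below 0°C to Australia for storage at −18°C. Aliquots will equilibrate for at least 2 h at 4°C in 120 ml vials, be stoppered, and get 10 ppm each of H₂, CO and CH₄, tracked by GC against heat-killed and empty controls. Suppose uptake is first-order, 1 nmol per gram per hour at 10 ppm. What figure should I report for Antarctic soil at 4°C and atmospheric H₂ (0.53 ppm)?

We can start with the scaling. First-order uptake is proportional to concentration, so we multiply by 0.53/10. At 4°C, 10 ppm gives roughly 9 nM dissolved H₂, below typical high-affinity half-saturation values of tens of nanomolar or more, which fits the observed kinetics.

Could freezing and thawing change the community? These topsoils routinely experience temperatures below −18°C and repeated summer thaws, so storage and warming to 4°C are within their normal range. Handling may shift the rate somewhat, but a severalfold change would need substantial death or activation. We add no water, and marked recovery or growth during the assay would bend the first-order plot.

Next we have the other gases. CO can inhibit hydrogenases, but 10 ppm gives only about 15 nM in solution, and the oxygen-tolerant enzymes involved are comparatively resistant to it. Methane at that level should do nothing to them.

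Finally, stoppers can leak or release H₂. Each vial holds roughly 50 nmol, and each gram of soil initially removes 1 nmol per hour. Any exchange large enough to rival that would be obvious in the empty and heat-killed controls.

We should report about 0.05 nmol H₂ per gram per hour (0.053 by calculation, or about 1.3 nmol per gram per day). We should describe it as a laboratory rate for previously frozen Dronning Maud Land topsoil at 4°C, scaled to 0.53 ppm, and state whether the mass is wet or dry.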